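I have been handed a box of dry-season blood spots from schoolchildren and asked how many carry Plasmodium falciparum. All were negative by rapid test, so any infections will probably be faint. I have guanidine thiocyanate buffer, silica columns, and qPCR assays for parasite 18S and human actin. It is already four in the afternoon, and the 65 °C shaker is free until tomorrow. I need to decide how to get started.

My instinct is to let the spots soak all night for a better yield, but that could erase the infections I am looking for. Sparse parasite DNA can drop below detection in hot guanidine while actin actually gets stronger. I would end up trusting false negatives.

So the cards stay dry tonight. Tomorrow I will shake the spots at 65 °C for one hour, then bind, wash and elute without a break. Each batch gets a blank and a spot at about 2,000 parasites/mL. If that spot fails, I will repeat the batch regardless of actin.

The mechanism is unknown, and the evidence is from one laboratory using cultured parasites, so I need to validate recovery with our field material. I will set reference Cts from my own eluates. Any change I try will be compared with the one-hour lysis on at least three weak spots, amplified in duplicate. Given efficient PCR, 2^(reference Ct − new Ct) estimates relative recovery, and I will put only 18S values into it.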